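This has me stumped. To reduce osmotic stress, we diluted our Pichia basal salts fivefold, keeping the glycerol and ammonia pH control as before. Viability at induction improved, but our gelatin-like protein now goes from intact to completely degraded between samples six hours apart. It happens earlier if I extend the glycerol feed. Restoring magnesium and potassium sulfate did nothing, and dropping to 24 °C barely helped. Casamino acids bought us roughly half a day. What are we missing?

You are probably running out of nitrogen. In basal salts, the ammonium reserve comes from the ammonia used to neutralise the phosphoric acid, so diluting the acid fivefold cut that reserve from roughly 350 to 70 mM. The controller only replaces ammonium as the culture acidifies, so the pool can empty while pH looks perfect.

Nitrogen starvation induces vacuolar proteases, and if they reach the medium, an unfolded, gelatin-like chain is an easy target. That would explain the abrupt onset, the earlier failure with more biomass, and the reprieve from casamino acids, which the cells consume as nitrogen.

To check, measure ammonium in saved supernatants from either side of the collapse, where I'd expect a few millimolar or less. Measure phosphate too, because you haven't restored it and it is the next most likely thing to run out.

For the next run, add 5 to 6 g/L ammonium chloride to the starting medium before setting the pH with ammonia, since waiting for a low reading can cost you the batch. This supplies about 100 mM ammonium and keeps much of your osmotic benefit. Dense or long runs may need more, so measure every few hours from the glycerol feed onward and top up to stay above 50 mM. Ammonium sulfate at 6 to 7 g/L supplies similar nitrogen, but test it first. If phosphate is also low, or you can't measure it, supply half the added ammonium as monoammonium phosphate.

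If degradation continues with both in surplus, shorten the glycerol feed and the induction, and try inducing at pH 3, which often protects gelatins, before moving to a pep4 strain. Chill and spin samples immediately so that digestion doesn't continue in the tube.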